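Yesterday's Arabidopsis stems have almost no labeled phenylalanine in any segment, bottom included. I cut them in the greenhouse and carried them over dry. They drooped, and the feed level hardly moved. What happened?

The stems almost certainly drew air into the xylem when you cut them and carried them dry. That blocked water uptake, which explains the drooping, the unchanged feed level and the missing label even at the base.

Next time, water the plants well a few hours beforehand. Cut the stems longer than you need, put them straight into water, and recut 2 to 3 cm from the base under water with a fresh razor blade. Transfer each to the feed with a drop still clinging to the cut end. Easier still, bring the pots to the lab and cut there.

Let the stems stand in water for 20 to 30 minutes, and give label only to those that stay firm. Feed under moderate light, keeping the ends submerged and clear of the tube bottom. Weigh the tubes at the start and after an hour, alongside a stemless tube for evaporation, so you catch a failure early. A spare stem in food dye should show color moving upward within about half an hour.

If they still wilt, recut higher and reduce light and airflow until they recover. Should uptake remain poor, incubate short stem segments directly in labeled solution, though you lose the information on transport along the stem. Treat yesterday's samples as a failed delivery and repeat at the same concentration.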